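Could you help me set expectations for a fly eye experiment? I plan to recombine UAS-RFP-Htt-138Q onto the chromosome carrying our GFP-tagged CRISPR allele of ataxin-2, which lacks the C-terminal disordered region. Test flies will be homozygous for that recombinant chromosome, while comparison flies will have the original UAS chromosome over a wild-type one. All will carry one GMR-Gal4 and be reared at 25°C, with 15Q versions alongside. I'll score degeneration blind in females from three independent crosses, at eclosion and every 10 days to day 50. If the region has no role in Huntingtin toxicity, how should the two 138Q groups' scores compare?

The comparison depends on both groups making the same amount of Huntingtin, so the first step is to count transgenes. Once UAS-RFP-Htt-138Q is recombined onto the ataxin-2 chromosome, making the deletion homozygous also makes the transgene homozygous. Test flies therefore carry two copies, while comparison flies carry one.

That difference is large enough to matter. A single GMR-Gal4 can readily drive both copies, giving roughly twice the expression, and possibly more if the paired insertions enhance each other. Polyglutamine aggregation and toxicity depend strongly on concentration, so a doubling should visibly accelerate degeneration. Any effect of the recombined background on expression per copy is likely to be smaller. The 15Q flies cannot correct for this, because extra unexpanded protein is largely harmless.

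Homozygosity could also expose recessive variants that damage the eye. This is a lesser concern, and healthy 15Q homozygotes would argue against it.

If the region has no role, the 138Q test flies should still show earlier and more severe degeneration than the comparison flies, with scores converging only if both reach the top of the scale. This could be mistaken for a protective function of the region, and the extra dose could also conceal a real rescue by the deletion. The fix is to place the recombinant chromosome over the deletion chromosome lacking the UAS insertion, giving homozygous mutants with one transgene copy. With the same arrangement for 15Q, and comparable early transgene expression confirmed, the two 138Q groups should then score alike.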